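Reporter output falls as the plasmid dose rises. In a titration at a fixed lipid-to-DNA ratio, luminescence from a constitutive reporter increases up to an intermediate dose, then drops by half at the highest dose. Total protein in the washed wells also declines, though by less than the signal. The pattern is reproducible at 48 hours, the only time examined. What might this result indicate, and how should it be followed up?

The likeliest explanation is toxicity from the transfection complexes, which can trigger apoptosis. At a fixed ratio, more DNA also means more lipid, and the falling protein indicates cell loss or slower growth. Signal can fall further than protein because the most heavily transfected cells are lost first and stressed survivors translate less.

The DNA preparation may contribute through endotoxin or innate immune sensing. Burden from the reporter itself is less likely. Simple saturation of expression would give a plateau and would not explain the protein loss.

One follow-up experiment can separate these:

1. Repeat the titration with untreated wells, reading at 24 and 48 hours. Inspect before washing and measure viability, including floating cells, or LDH release. Early death supports delivery toxicity, whereas fewer cells without death suggests growth arrest.
2. Hold the reporter at its best dose and add empty vector, with matching lipid, up to the highest total. If signal still falls, the delivery load is responsible. If it holds, suspect reporter burden or that particular preparation.
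3. Vary lipid at fixed DNA, using perhaps 0.5, 1 and 1.5 times the current amount. Recovery with less lipid gives both a cause and a fix. Lipid-only wells help, although free lipid does not behave exactly like complexes.
4. Test an independent, endotoxin-free preparation at the highest dose. Recovery implicates the original DNA.
5. At the highest dose, compare the pan-caspase inhibitor Q-VD-OPh at 10, 30 and 100 µM with matched DMSO. Add it 20 minutes before the complexes and keep it present until readout. Recovery of viability and signal points to apoptosis.
6. Read a tenfold dilution of the brightest lysates to confirm that the assay is linear.

For routine work, use the dose at or just below the peak where protein remains close to untreated levels, and keep total DNA constant between conditions. Normalizing to protein will not correct for stressed cells.

If more output is needed, transfect at 70 to 90% confluence, replace the medium after four to six hours and harvest at whichever time performed better. If Q-VD-OPh helped, use the lowest fully effective concentration, including in the replacement medium. Avoid it when studying caspase-dependent processes, and interpret signaling reporters cautiously, since rescued cells may still be stressed. Should toxicity still limit the signal, try a gentler reagent or electroporation. If the intermediate dose already gives enough signal, adopting it after a viability check is sufficient.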